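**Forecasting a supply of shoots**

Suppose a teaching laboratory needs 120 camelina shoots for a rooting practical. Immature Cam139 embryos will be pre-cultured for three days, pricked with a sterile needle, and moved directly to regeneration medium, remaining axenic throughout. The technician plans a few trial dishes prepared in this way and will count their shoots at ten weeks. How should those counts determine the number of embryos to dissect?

A pilot predicts production when both receive the same treatment. In camelina, an important mismatch arises when production embryos are pricked and inoculated with Agrobacterium but pilot embryos are only pricked. For Cam139 with LBA4404/pSB1, the combined treatment more than doubles unselected shoot yield relative to pricking alone, so such a pilot forecasts too little.

The teaching cultures, however, go straight from the needle to regeneration medium. With no inoculation in the real procedure, the technician's ordinary pilot is the correct one. Adding bacteria would measure a treatment that the class material will never receive.

Keep the needle, wound number, media and transfers the same in both runs. For each replicate dish, divide the ten-week shoot count by the number of embryos originally plated, including those that produced nothing. Average these yields, divide 120 by the average, and round up. No infection discount or upward correction belongs in this calculation. The technician should dissect that many embryos, plus a reserve reflecting the variation among dishes.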